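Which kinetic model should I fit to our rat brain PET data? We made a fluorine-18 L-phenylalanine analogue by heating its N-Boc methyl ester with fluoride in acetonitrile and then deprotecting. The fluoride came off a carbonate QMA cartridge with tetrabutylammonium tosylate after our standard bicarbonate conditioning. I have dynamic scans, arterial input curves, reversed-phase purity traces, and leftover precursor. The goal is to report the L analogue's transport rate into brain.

Establish what you injected before choosing a model. That route may give nearly racemic product, which ordinary reversed-phase HPLC cannot reveal. Because L and D amino acids generally enter the brain at different rates, even an excellent fit could describe a mixture.

Tosylate sounds harmless, but it releases basic anions from the cartridge and barely protects a Boc methyl ester. Bicarbonate conditioning gives a more basic aqueous eluate than water alone, though its direct effect on racemization is unknown.

Repeat the synthesis unchanged and analyze precursor and product on chiral columns shown to resolve their racemates. Calculate enantiomeric excess from the peak areas as 100 × (S − R)/(S + R), and take a standard of known excess through deprotection as a control.

If the loss is large, switch to the N-trityl tert-butyl ester, which should help far more than changing elution. Also rinse the cartridge with water only. Expect little racemization, but verify this, since the guidance comes from tyrosine-type compounds. Then rescan to obtain the L transport rate, and describe the existing scans as probably reflecting both enantiomers.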